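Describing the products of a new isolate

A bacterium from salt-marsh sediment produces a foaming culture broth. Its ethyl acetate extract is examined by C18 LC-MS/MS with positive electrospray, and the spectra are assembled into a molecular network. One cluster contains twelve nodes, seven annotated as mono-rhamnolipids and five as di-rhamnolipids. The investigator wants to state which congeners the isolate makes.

Twelve nodes need not represent twelve products. Mono-rhamnolipids can apparently gain rhamnose during ionization, giving weak di-rhamnolipid ions with correct formulas and spectra convincing enough to enter a network.

Return to the raw data and superimpose the traces for each pair with matching chains, 146.0579 Da apart. Two resolved peaks, normally with the di-rhamnolipid earlier, justify two entries. A shared apex and profile justify one. When the lighter ion predominates and the heavier never peaks independently, that entry is provisionally the mono-rhamnolipid. Dismissing it as a fragment of the heavier ion could remove a true product.

Sugar loss is also possible, and the case for addition rests on little evidence. Therefore, confirm with standards that the gradient resolves the two classes, compare retention, and test whether a similar concentration of pure mono-rhamnolipid produces the heavier ion.

Assign chains by MS/MS of accepted compounds, calling them putative without a standard or NMR. Mark their coeluting partners as probable source artifacts. Even if all five di-rhamnolipid nodes are rejected, the isolate has not been shown incapable of making such compounds.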